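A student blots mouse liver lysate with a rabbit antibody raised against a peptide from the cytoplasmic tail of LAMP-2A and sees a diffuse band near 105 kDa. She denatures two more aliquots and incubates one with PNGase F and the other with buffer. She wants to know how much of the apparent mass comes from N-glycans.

Question 1. When can this digestion make LAMP-2 undetectable?

Answer: It can when antibody binding depends on the glycosylated region. Signal loss is expected with clone GL2A7, although experience varies and its users should compare digested and mock lanes.

Question 2. Does that concern apply here?

Answer: No. Her antibody binds the cytoplasmic tail, which carries no glycans and is unchanged by the enzyme.

Question 3. How should she proceed?

Answer: She should blot both aliquots with her current antibody, expect a sharper digested band around 40-50 kDa, and subtract its apparent mass from the mock band's.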